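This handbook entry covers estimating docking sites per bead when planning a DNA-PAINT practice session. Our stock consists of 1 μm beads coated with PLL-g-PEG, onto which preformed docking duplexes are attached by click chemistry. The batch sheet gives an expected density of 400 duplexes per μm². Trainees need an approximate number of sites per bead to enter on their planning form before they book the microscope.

Counts can fall a thousandfold below capacity when streptavidin beads are saturated with linker and hybridized afterward. Our beads carry preformed duplexes clicked onto PLL-g-PEG, which gives roughly the expected counts, so the ordinary estimate applies.

1. Calculate the area as πd², or 3.14 μm², because duplexes cover the whole sphere.
2. Multiply by 400 per μm² to get about 1,300 sites, since this coating needs no shortfall correction.
3. Enter the figure as approximate, because evidence for this coating is limited. The session's own movies can confirm it.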